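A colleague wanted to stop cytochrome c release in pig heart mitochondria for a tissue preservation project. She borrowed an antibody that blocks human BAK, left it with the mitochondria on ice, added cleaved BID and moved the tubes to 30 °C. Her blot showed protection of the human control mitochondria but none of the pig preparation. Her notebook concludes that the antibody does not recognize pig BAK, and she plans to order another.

That conclusion is premature. Pig BAK may bind slowly and still be mostly free when BID arrives, and later binding cannot undo release. The human control cannot exclude this.

Before ordering, she should give both preparations 0.1 mg/mL antibody for 30 minutes at 30 °C, and only then add BID. She should repeat the ice condition alongside and include warmed tubes without BID, with and without antibody, to reveal leakage from heat. Support for warming comes from a single antibody, so it may fail in pig, but her result is inconclusive until she tries it.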